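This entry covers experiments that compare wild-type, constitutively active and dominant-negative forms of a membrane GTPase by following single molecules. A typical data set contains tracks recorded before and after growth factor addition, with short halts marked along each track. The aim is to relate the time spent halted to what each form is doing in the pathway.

1. List and track activators and effectors under one stimulation protocol, because either kind can halt a GTPase.
2. Predict from partners, because activity alone misleads. EGF leaves SOS1 trapped around twice as much as BRAF, probably explaining why inactive, SOS1-bound KRAS S17N can outrank oncogenic and wild-type KRAS.
3. Use starved or receptor-inhibited wild-type as the low control, because the dominant negative may score highest.
4. Confirm the order locally, measure GTP loading and deplete the activator, because findings vary among labs and the mechanism rests on correlation.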